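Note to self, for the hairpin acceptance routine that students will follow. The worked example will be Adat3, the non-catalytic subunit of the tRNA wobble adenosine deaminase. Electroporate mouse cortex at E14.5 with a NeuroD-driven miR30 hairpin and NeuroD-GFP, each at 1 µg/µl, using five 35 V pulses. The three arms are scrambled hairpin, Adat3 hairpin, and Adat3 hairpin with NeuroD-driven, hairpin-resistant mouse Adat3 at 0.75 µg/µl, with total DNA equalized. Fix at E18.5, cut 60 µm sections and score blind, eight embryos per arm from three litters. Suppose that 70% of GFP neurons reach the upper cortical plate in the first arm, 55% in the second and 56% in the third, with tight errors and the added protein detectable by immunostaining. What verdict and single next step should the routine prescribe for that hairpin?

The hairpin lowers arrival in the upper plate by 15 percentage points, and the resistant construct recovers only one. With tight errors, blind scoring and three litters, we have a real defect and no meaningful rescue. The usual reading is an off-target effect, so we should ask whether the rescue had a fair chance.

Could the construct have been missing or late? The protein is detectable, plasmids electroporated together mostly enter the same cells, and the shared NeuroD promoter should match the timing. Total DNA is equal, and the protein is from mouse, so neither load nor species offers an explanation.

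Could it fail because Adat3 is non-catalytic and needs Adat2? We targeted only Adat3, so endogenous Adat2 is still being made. Being made does not mean being available in the amount that our added protein needs. Our third arm tests the hairpin only if that supply is enough to turn plasmid-derived Adat3 into working enzyme, and we have measured nothing of the kind. A second hairpin would inherit the same weakness, so a student could discard one good reagent after another on the strength of a rescue that never works.

Whether endogenous Adat2 suffices cannot be settled by thinking about it. Experimental results, though still sparse, indicate that it does not in this setting, and that migration recovers when both subunits are supplied. Unpaired Adat3 tends to aggregate in vitro, which may be why, although that explanation remains unconfirmed in cortex. The lesson for students is specific to this complex, and others need testing individually.

We should record the result as inconclusive and retain the hairpin. The single next step is another rescue, adding NeuroD-driven Adat2 to the 0.75 µg/µl of resistant Adat3, initially at a matching dose and with total DNA equalized. An arm with the hairpin and Adat2 alone will show whether the partner has an effect of its own. Recovery from 55% to near 70% with both subunits, but neither alone, earns acceptance.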